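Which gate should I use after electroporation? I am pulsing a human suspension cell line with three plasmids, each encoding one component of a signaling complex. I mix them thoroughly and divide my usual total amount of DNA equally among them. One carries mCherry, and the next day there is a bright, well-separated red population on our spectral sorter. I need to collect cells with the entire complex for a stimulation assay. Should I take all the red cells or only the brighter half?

Neither gate identifies the cells you need. Red tells you that one plasmid is expressed, and premixed plasmids are often not expressed together, even in cells holding many copies. Electroporation largely preserves brightness, so a convincing red population can still be mostly incomplete. With three plasmids sharing a fixed dose, be prepared for only about a tenth of expressing cells to express all three.

1. Put a distinguishable reporter on every plasmid, avoiding any channel your assay uses. If you run short of channels, combine genes onto fewer plasmids.
2. Electroporate each plasmid alone to get references for spectral unmixing.
3. Prepare three fluorescence-minus-one controls, each receiving every plasmid except one. Use each to set the threshold for its missing reporter.
4. Gate live singlets and collect those above all three thresholds. This is the step that matters most. Record the any-positive and all-positive fractions separately.
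5. Before the real sort, pilot your fixed total DNA against a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and toxicity. Full doses may lift the complete share to around a fifth after electroporation, although extra DNA should not be expected to help after lipofection. Scale the experiment from the all-positive fraction.
6. Reanalyze some sorted cells for purity, and compare responses from all-positive, partial and negative populations. Whole-cell plasmid qPCR cannot replace this, since it detects unexpressed DNA too.

For runs you already have, estimate the complete fraction as red fraction × c / [c + q(1−c)]. Here c is the all-positive share of any-positive cells, and q, the share of partial cells that are red, lies between 1/3 and 2/3 if the plasmids behave alike. Present the result as a derived range.

My rough proportions rest on one cell line and unoptimized protocols, so take c from your own pilot. Dim reporters can also make complete cells look partial.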